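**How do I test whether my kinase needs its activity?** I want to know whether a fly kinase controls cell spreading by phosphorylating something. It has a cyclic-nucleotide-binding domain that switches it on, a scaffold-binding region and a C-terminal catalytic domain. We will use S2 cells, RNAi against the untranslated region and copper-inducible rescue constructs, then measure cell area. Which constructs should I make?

**Best answer.** You are trying to subtract one job from a protein that has several. Because its parts move together, an edit in one place can be felt elsewhere. In the kinase BRAF, a mutation intended to prevent pairing also weakens the binding of some drugs, probably through a linked change in shape.

An active-site substitution might similarly loosen your kinase's hold on its scaffold. Failed spreading would then make phosphorylation look essential. That is only a suspicion for your enzyme, but in RNase L the standard dead mutant, R667A, can fail to rescue where the activation-defective Y312A succeeds.

Disable your kinase by independent routes. Alongside wild type, make an active-site mutant, a single substitution at a residue directly touching the cyclic nucleotide, and a catalytic-domain deletion that leaves the scaffold-binding region whole. Match expression and assay each for activity, watching for residual phosphorylation in any that rescues. Rescue by one truly inactive construct outweighs failure by the others. If all fail, a catalytic requirement is more plausible, though still unproven.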